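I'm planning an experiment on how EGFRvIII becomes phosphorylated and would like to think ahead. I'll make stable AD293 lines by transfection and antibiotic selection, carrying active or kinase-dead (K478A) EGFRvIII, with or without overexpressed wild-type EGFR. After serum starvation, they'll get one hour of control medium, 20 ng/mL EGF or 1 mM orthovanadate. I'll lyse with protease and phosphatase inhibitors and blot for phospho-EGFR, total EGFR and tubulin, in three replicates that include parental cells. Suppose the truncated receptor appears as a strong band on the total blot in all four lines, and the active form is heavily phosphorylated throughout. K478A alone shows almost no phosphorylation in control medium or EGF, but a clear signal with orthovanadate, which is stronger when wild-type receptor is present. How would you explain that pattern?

I'll follow the phosphate, which starts on ATP and needs a kinase to reach the receptor's tail. K478A disables the catalytic lysine but leaves the tail tyrosines available to other enzymes. AD293 cells have some endogenous EGFR, as well as Src-family and other kinases. Once attached, phosphate can be quickly removed by tyrosine phosphatases, so the blot reports the balance of addition and removal. Orthovanadate slows removal, letting even a weak input accumulate over an hour. The lysis inhibitors then preserve that state in every sample.

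Could separately selected lines simply contain different amounts of receptor? To explain heavy versus almost absent phosphorylation, expression would probably have to differ tenfold or more, which doesn't fit strong total bands in all four lines. The orthovanadate effect also occurs within a single line. A modest difference could affect the size of the wild-type enhancement, so I would normalise to the truncated total band on unsaturated exposures.

At the gel, could I be assigning wild-type phosphate to the mutant? Full-length receptor runs near 170 kDa and EGFRvIII near 140 kDa, so they should resolve. Parental cells show the endogenous background, and a major wild-type fragment at the mutant's position is unlikely with protease inhibitors present.

I would conclude that EGFRvIII's constitutive phosphorylation depends mainly on its own kinase activity, while the dead receptor is phosphorylated in trans at a rate that phosphatases normally overwhelm. The stronger signal with wild-type EGFR suggests that it contributes, either directly or through another kinase. EGFRvIII binds EGF poorly, and the lack of an EGF response in K478A alone suggests that stimulating the small endogenous receptor pool cannot outrun the phosphatases. The pattern doesn't establish direct heterodimers or identify the kinase, but repeating orthovanadate treatment with an EGFR inhibitor and a Src-family inhibitor would help apportion the input.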